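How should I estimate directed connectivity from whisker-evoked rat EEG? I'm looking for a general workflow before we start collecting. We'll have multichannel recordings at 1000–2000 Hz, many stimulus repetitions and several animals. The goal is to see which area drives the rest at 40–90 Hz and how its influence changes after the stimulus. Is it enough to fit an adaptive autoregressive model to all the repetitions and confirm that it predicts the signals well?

No. At those rates, a General Linear Kalman Filter fitted to all repetitions at once, with typical adaptation constants of 0.02, fails to separate the true driver from the runner-up. Its fit can be excellent all the same, so your check would give no warning.

The most useful change is to fit first and combine afterward.

1. Keep your original sampling rate.
2. Multiply the longest expected delay by that rate to get the order. For example, 4 ms at 2000 Hz needs eight lags.
3. Use 0.02 for both constants at 2000 Hz. If you ever fit single trials at 500 Hz, use at least 0.05, as lower values misplace the peaks.
4. Run the filter on each repetition by itself.
5. Compute squared partial directed coherence from each fit, average across repetitions, and compare the areas' outflow in your band.
6. Check peak latency against physiology, since these fits respond more slowly and give less exact timing.

If timing is crucial and your known delays span two or three samples at 500 Hz, there is a second route. Downsample to 500 Hz with antialiasing, preserve the lag span (two lags for 4 ms), and fit jointly with constants of 0.02–0.05. That recovers the driver, its targets and a plausible latency. Stopping at 1000 Hz won't do it, and neither will trimming lags at 2000 Hz.

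Should you need a joint fit at the full rate, constants near 0.001 are the first thing to try, though that remedy is unproven and can miss brief connections. Test both strategies on recordings with a known driver, bootstrapping its outflow lead over the runner-up across animals. Keep the joint fit only if the 95% interval lies above zero and the latency is sensible. Even then, some connections may be false.

Unless you have one of those special needs, stay at the full rate and average the separate fits.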